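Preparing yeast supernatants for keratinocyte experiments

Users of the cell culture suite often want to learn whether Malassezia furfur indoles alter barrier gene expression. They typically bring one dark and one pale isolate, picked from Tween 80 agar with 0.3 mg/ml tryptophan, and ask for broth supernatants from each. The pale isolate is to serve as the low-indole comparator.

Validate the comparator first. Pigmentation varies with strain, carbon and inorganic sulfur as well as nitrogen, so an isolate that looks weak on this agar may release plentiful indoles in broth and erase your contrast.

1. Replate both isolates at 30 °C on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan, to give production a fair chance. Compare with uninoculated and tryptophan-free plates on days 4 and 8.
2. Grow any still-pale candidate for about ten days on glucose, salts and lipid medium with sulfate, lacking peptone and ammonium. This exposes slow or medium-dependent producers, whose frequency is unknown.
3. Replace the comparator if it browns on either base, since its paleness was conditional.
4. Follow broth cultures for a week and divide blank-corrected supernatant OD400 by culture OD600, so that sparse growth cannot pass for low output.
5. Test the actual supernatants, made with and without tryptophan, by LC-MS or an aryl hydrocarbon receptor reporter, because colour misses some indoles. Treat keratinocytes only once growth is comparable and the contrast is confirmed.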